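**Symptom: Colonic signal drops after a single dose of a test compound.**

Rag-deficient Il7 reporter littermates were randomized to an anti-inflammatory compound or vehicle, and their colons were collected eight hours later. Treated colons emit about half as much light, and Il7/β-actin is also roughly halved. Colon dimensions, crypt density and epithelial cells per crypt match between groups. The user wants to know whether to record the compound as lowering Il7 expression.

The usual approach is to read less light as less expression, and its flaw is that light also depends on how many producing cells there are. That matters when lymphopenic mice receive T cells. Over about eight to twelve weeks, those cells consume surplus IL-7 and reverse epithelial hyperplasia, so the intestine dims. The lost epithelium takes both Il7 and β-actin RNA with it, so the loss largely cancels in qPCR. The ratio can even rise, apparently because consumption relieves repression of Il7 through the IL-7 receptor. Reports from different laboratories are mixed, so check that pattern against histology in any transfer experiment of your own.

Here the amount of epithelium is the same in both groups. Producer loss cannot explain the dimming, and the standard analysis is right.

1. Confirm that substrate dose, time to imaging and camera settings were the same for all colons.
2. Draw equivalent regions of interest, subtract background and divide the mean treated signal by the mean vehicle signal.
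3. Review the routine qPCR controls. Amplification efficiencies should be comparable and near 100%, and β-actin should be stable at equal RNA input.
4. Subtract the β-actin Ct from the Il7 Ct for each mouse. Subtract the vehicle group's mean difference to obtain ΔΔCt, then calculate relative expression as 2^(−ΔΔCt).
5. Compare the groups using each mouse as one replicate, and give both fold changes with confidence intervals.
6. Record that the compound lowers colonic Il7 expression at eight hours, and include the histology with the result.

No adjustment for cell number is needed, because it would only divide the change in light by one. Keep the conclusion to reporter activity and mRNA, since neither assay measures how much IL-7 protein is available.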